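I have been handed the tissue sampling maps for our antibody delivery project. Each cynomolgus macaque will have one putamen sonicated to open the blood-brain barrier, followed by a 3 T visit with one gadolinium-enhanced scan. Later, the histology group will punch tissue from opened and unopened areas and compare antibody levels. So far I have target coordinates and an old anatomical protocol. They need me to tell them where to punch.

My punch labels will only be as good as my outline. With MPRAGE, weakly enhancing gray matter could pass for normal, and I would label opened tissue as control. FLASH would give me a flatter background, but gadolinium will still be circulating, so I might send them to punch around a bright vessel.

I therefore need the blood dark as well. That points to T1-SPACE, the T1-weighted 3D turbo spin echo with variable flip angles, whose echo train drains signal from moving blood while stationary, enhancing tissue stays bright.

I'll put the registration MPRAGE and any susceptibility or oxygenation imaging ahead of the injection. For SPACE, I'll enter TR 700 ms, TE near 6.4 ms and 0.5 mm isotropic voxels over 128 × 128 × 96 mm. It will be transverse, phase encoded right to left, with prescan normalization and the 15-channel knee coil. Bandwidth, train length and flip-angle schedule can come from the vendor's T1 preset. A blurry pilot means a shorter train, and a noisy one means more averages.

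The dose is 0.1 mmol/kg, or 0.2 mL/kg of our 0.5 M agent, given roughly 2.5 hours after sonication. Serial pilot scans will settle how long I wait before imaging, and then neither interval changes.

After registration, I'll trace along the full beam path, because the skull may split the opening into islands. I need to see dark large vessels and no matching spots on the opposite side. Each candidate gets viewed in three planes, since sluggish veins and choroid plexus can still be bright. Opened punches go well inside the outline, and controls well clear of it.

Support for this is mostly visual, and not every lab sees an advantage. I'll request an extra post-contrast gradient echo early on, swap the order between sessions, and compare (target mean − mirrored mean) / noise standard deviation. My maps will show location only, as permeability would need dynamic imaging or T1 mapping.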